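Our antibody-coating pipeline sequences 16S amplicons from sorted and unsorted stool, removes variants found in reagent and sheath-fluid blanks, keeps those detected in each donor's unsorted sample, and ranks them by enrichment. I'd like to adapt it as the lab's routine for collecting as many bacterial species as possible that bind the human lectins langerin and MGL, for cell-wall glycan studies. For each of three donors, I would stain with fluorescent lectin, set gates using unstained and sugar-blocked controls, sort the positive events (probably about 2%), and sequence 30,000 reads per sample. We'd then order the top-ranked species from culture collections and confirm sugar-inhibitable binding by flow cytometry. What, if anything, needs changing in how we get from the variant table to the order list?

The aim is to collect as many binders as possible, and every purchase will be tested directly. A false candidate therefore costs one strain and one assay, whereas a binder discarded from the table is never recovered. Each step should be judged with that in mind.

Blank removal remains useful because sorted fractions contain little DNA and are vulnerable to contamination. Nonspecific staining is addressed by the sugar-blocked gates, and passengers in aggregates will fail confirmation. Collection strains may carry different glycans from the donors' strains, which could cost some hits, but confirmation keeps nonbinders out of the glycan work.

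Requiring detection in the unsorted sample looks equally harmless, since everything sorted must have been in the stool. Yet being present does not guarantee detection in 30,000 reads. With a 2% gate, a species whose cells all bind is enriched about fiftyfold. At one cell in 100,000, it would yield about 15 sorted reads but only 0.3 expected unsorted reads, and would be absent from the unsorted data about three quarters of the time. Even a binder with 50 sorted reads would be missed over a third of the time, and more often if denoising drops singletons. The filter thus removes rare, strong binders that the sort has successfully found. Their number is unknown, but stool has a long tail of rare species, so the loss could be substantial.

Keeping them affects the ranking, since a zero denominator gives no usable ratio. A small pseudocount solves that, although the order among these rare variants will be approximate. The filter also offered some protection against stray reads, which can instead come from evidence in the sorted fraction.

I recommend dropping the requirement for detection in the unsorted sample. Keep blank removal, require modest support in the sorted fraction, such as ten reads in any one donor, and rank by enrichment with a pseudocount. Then collapse the variants to species and order from that list, including those seen only after sorting.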